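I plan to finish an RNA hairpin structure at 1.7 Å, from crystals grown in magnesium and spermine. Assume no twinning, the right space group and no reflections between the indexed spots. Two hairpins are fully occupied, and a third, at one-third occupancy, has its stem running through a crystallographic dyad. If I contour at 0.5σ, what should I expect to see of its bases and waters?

Best answer: Your third hairpin and its symmetry mate take turns occupying the same volume. Diffraction averages over many cells, so things that never coexist appear together. Lowering the contour brings up both equally. Expect two interwoven stems, in which one hairpin's phosphate could pass for the other's water or magnesium.

I would rebuild in a temporary ordered supercell. The approach is not established for RNA, so treat success as something to check.

Triple an axis along which hairpin, mate and vacancy can alternate without clashes under your space-group operators. Include the ordered hairpins three times and the third once, all fully occupied. If that axis is a, reindex as (3h, k, l). Extend the free-R flags to every reflection, measured or not, keeping the old assignments. REFMAC5 then supplies calculated values for the missing terms, which should separate the stems.

Those terms come from your model, so judge bases by geometry and pairing. Regenerate the translated hairpins from one corrected copy each round and use NCS restraints. For deposition, collapse to the true cell, reset the third hairpin and its solvent to 0.33, and refine once against the original data. R-free and the difference map there should show whether the rebuilding held up.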